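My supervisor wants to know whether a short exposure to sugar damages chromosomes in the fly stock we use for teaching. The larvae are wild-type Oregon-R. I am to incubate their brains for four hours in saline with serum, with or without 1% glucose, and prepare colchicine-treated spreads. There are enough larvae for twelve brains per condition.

Aberration counts come from metaphases, so the supply of scorable cells depends on colchicine removing the spindle in each group. That partly fails in pyridoxal kinase mutant brains exposed to glucose, which is why those experiments benefit from 1.7 mM tyrosine. It takes the mutation and the sugar together, however. My larvae are all wild type, and their spindles disassemble normally in 1% glucose. The standard preparation will do, with no tyrosine.

I will put each set of brains in 2 mL of 0.7% NaCl with 10% fetal bovine serum at 25°C, giving one set glucose. At 2.5 hours I will bring both dishes to 10 µM colchicine. Ninety minutes later I will swell the brains in hypotonic solution, fix them and squash them.

Working from coded slides, I will aim for 800 metaphases per condition and work out 100 × aberrations / metaphases for every brain. I expect low values, probably below one per 100 cells in both conditions. With events that rare, I should report the difference with a confidence interval.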